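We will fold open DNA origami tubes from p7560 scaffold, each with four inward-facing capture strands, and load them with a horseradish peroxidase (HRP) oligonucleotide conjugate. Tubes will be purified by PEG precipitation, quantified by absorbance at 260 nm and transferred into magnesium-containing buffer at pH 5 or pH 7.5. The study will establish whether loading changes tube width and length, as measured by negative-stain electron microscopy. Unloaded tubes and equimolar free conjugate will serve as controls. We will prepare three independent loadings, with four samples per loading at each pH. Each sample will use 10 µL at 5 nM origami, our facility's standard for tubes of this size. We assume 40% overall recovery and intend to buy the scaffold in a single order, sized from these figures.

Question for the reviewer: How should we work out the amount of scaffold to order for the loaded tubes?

Each tube contains one scaffold molecule, so the order follows from the moles of origami needed. Three loadings, with four samples at each of two pH values, make 24 samples. Each contains 10 µL at 5 nM, or 50 fmol, giving 1.2 pmol in total. At 40% recovery, the loaded tubes require 3 pmol of starting scaffold.

The figure that could most plausibly shift this is the 5 nM working concentration. A higher concentration would put more tubes on each grid, but only separate, unobstructed tubes can be measured for width and length, and crowding eventually reduces their number. Since 5 nM is the facility's standard for tubes of this size, I see no reason to budget for more. Adsorption may differ between pH 5 and pH 7.5, but I would expect a modest difference to change only how many fields are photographed.

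The four capture strands do not multiply the scaffold requirement, as they affect only how much HRP conjugate is needed. Nor does the enzyme concentration have to suit an activity assay, because the readout is microscopy. Bound conjugate will contribute slightly to absorbance at 260 nm, but four short oligonucleotides and their proteins are negligible beside roughly 15,000 nucleotides of origami. Losses during PEG precipitation and buffer transfer are already included in the overall recovery and should not be counted twice. That 40% is an assumption, though a reasonable one for these steps.

Single-stranded p7560 has a molar mass of about 2.3 million g/mol, so 3 pmol is about 7 µg, or 30 µL of a 100 nM stock. The free conjugate control uses no scaffold. The unloaded tubes are a separate line in the same order and would need another 3 pmol if they mirror the loaded series.

I am confident that the proposed calculation is sound. The authors should go ahead with 3 pmol for the loaded tubes, add their unloaded controls, and buy the smallest pack that covers the total.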